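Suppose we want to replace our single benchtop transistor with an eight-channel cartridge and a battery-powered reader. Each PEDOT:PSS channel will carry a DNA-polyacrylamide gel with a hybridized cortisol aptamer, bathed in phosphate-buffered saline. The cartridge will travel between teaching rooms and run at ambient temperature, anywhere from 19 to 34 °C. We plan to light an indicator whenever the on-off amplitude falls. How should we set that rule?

Notice that this cartridge has no temperature control. With these gels, cortisol can lower the amplitude in the cool and raise it in the warm. Two sequences are known to reverse, and one falls silent in between while still binding in solution. Eight channels could all be wrong together.

So record the signed response to a near-saturating dose at about 21, 25 and 35 °C and at both operating extremes, beside vehicle and nonspecific DNA controls. Check any silence by calorimetry at that temperature. Adopt the falling-amplitude rule only if cortisol gives a decrease throughout your range.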